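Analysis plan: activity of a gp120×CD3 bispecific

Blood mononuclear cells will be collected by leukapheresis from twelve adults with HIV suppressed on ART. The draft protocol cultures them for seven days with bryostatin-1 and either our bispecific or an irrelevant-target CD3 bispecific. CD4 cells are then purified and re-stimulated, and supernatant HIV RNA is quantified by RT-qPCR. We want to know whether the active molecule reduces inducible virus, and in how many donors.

The natural first analysis is to compare active with control and average across donors. That comparison is fair, but a null result would be ambiguous. A PKC agonist such as bryostatin-1 can itself lower the response to re-stimulation in some donors, leaving little for a bispecific to remove. If half the donors cannot show an effect, the pooled log reduction is roughly halved. We will therefore add two arms for every donor.

1. Prepare replicate cultures with vehicle (V), bryostatin-1 alone (A), bryostatin-1 plus control bispecific (C), and bryostatin-1 plus active bispecific (T). Match total bispecific concentrations and maintain antiretrovirals throughout.
2. On day seven, purify CD4 cells from all four arms. Re-stimulate equal viable numbers for three days and measure RNA.
3. Calculate A/V for each donor. Flag a drop larger than replicate variation, defined here as every A replicate falling below every V replicate. Lock the flags before examining T.
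4. Confirm that C/A is near one. A departure suggests that CD3 engagement has effects unrelated to Env.
5. Calculate the percentage reduction as 100 × (1 − T/C) from replicate medians, and compare T with C by a rank test. Verify that C is far enough above the quantification limit to reveal a further fall. We will not use T/V, which credits the bispecific with the agonist's effect.
6. Report all donors together, then grouped by flag. A null result in a flagged donor will be described as inconclusive about killing ability. Recruitment will be extended to allow for perhaps half being flagged.

The evidence for that allowance is thin, and our own A/V values will check it. Flags are not proven predictors of non-response and will never justify exclusion. Conclusions will concern inducible RNA, since a fall does not prove cell death and proviruses first activated at re-stimulation can obscure real killing.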